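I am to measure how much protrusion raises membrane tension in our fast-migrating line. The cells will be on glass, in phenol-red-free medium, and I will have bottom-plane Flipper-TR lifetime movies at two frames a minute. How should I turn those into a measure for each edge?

I would be assigning signal to a surface just because the two overlap. Anything adjacent that a method can't separate gets included. Purified photosystems have this trouble: loose pigment travels with them and looks built in until another gradient removes it.

My extra material is probably free membrane bending upward at the outline. On glass it reads about 0.25 ns longer than adhered membrane, so edge minus interior would exaggerate protrusive tension.

Even still edges should have an actin-independent rim of 1–2 µm. I'll bin lifetime to at least 10 µm inward and look for a roughly linear decline beyond the rim. At each distance I'll subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632.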